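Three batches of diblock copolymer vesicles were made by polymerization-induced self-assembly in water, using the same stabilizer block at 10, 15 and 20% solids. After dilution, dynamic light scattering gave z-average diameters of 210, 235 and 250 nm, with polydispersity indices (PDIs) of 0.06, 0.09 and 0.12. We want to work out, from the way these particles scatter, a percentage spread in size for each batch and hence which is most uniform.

Each particle contributes a decay rate Γ, inversely proportional to its hydrodynamic radius, to the light scattering correlation. Averaging by intensity gives

ln g₁(t) ≈ −⟨Γ⟩t + (PDI/2)(⟨Γ⟩t)².

Ideally, then, √PDI approximates the relative width. But a 15% spread contributes only about 0.01 at ⟨Γ⟩t = 1. Traces of aggregate can outweigh that curvature, while dim small particles barely affect it. Thus 0.06 does not establish narrowness, the 0.12 batch could be the tightest, and no fixed factor corrects √PDI.

We need a signal that width changes strongly. In small-angle X-ray scattering (SAXS), a thin shell of mid-membrane radius R and thickness T has, at scattering vector q, the approximate amplitude

A(q) ∝ R²T × [sin(qR)/(qR)] × [sin(qT/2)/(qT/2)].

Radius minima fall at q = nπ/R, and a separate thickness minimum falls near 2π/T. A radius standard deviation σR blurs the phase of the nth minimum by nπσR/R. Narrow batches therefore retain several fringes, while broad ones lose them. The procedure follows.

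1. Intensity scales with material volume squared, so small spheres can hide. Inspect all three batches by transmission electron microscopy (TEM) for shapes and size range.

2. Collect SAXS at about 1% w/w to limit interparticle interference, reaching below π/R, here roughly 0.03 nm⁻¹.

3. Fit a vesicle model with separate Gaussians for R and T, fixing the stabilizer coil size at Rg = √(contour length × Kuhn length/6). Smearing also fills minima, so model it or drop affected points beside the beamstop. The model assumes unaggregated, single-walled vesicles.

4. Order the batches by σR/R. As rough, model-dependent guides, 15% is relatively narrow and 30% is broad.

5. Adding half the membrane and the corona to R gives the diameter 2(R + T/2 + 2Rg). Matching the z-average confirms size only.

Lacking SAXS, size several hundred vesicles by cryo-TEM. Lacking both, quote the z-averages and PDIs and leave uniformity undecided.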